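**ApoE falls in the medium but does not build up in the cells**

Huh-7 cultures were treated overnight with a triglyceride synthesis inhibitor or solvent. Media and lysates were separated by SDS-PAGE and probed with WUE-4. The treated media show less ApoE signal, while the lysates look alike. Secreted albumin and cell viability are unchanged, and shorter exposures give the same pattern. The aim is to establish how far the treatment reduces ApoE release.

**Possible cause:** The treatment may have increased ApoE sialylation. WUE-4 detects sialylated forms poorly even after denaturation, so an unchanged amount can produce a weaker lane. Slower bands are a clue. Adding them into the total, normalizing to albumin or including recombinant standards will not repair the error.

**Remedy:** Repeat the comparison after desialylating every sample.

1. Start from media and lysates that have not received SDS, which can disable neuraminidase. A suitable lysis buffer contains 1% Triton X-100 and protease inhibitors. If media need concentrating, use a 10 kDa cutoff and verify recovery.
2. Prepare two equal aliquots of everything, including solvent controls and lysates. Hepatoma cells may secrete sialylated ApoE without any treatment.
3. Add broad-specificity neuraminidase to one aliquot and buffer to its partner. Begin with one hour at 37°C. O-glycosidase is not required.
4. Stop with sample buffer and load partners side by side. Reserve a lane for enzyme alone to rule out cross-reacting bands.
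5. Look for the upper bands to merge into a faster one, and confirm that a longer incubation gives no further increase. Reduce the load if the signal now exceeds the linear range.
6. Total the ApoE bands in each lane and calculate the gain, G = digested signal / mock signal.
7. Report the treated-to-control ratio from the digested lanes. It equals the mock ratio × G(treated) / G(control).

**Interpretation:** If digestion closes the gap, the apparent loss came from detection. If digestion is complete and the gains match, the original ratio stands. A remaining decrease indicates less ApoE in the medium, through reduced release or greater reuptake or breakdown.

**Cautions:** Support for this effect rests on limited work with one antibody in liver cell cultures, so measure gains for each new treatment or antibody. Verify key findings independently, for example with mass spectrometry of unglycosylated peptides. If neither digestion nor verification is possible, describe the result as decreased WUE-4 immunoreactivity.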